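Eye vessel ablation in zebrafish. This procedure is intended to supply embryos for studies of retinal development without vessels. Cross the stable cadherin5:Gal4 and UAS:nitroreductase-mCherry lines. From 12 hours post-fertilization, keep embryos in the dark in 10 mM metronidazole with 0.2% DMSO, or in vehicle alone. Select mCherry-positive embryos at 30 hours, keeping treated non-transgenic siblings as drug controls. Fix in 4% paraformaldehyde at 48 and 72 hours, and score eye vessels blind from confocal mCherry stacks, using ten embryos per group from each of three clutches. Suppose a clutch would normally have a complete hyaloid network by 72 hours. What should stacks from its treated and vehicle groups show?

Vehicle embryos should show red hyaloid vessels forming around the lens at 48 hours and a complete basket at 72 hours. In treated embryos, nitroreductase converts metronidazole into a product that kills the expressing endothelium, so those vessels should be largely lost.

Patchy expression could undermine this reading, because a cell that silences the UAS transgene would be both invisible and resistant. To hide an intact network, however, much of the eye endothelium would have to be silent. The vehicle siblings share the same parents and selection, so silencing on that scale would be obvious as gaps in their networks, marking the clutch as unsuitable. Where their baskets are continuously labelled, occasional silent cells are unlikely to build a working network in treated embryos, particularly with exposure starting before the eye vessels form.

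The expected result therefore holds. Vehicle stacks should show a complete hyaloid network by 72 hours, while treated stacks should show absent or severely reduced vessels at both times, with some red fragments and rounded dying cells.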